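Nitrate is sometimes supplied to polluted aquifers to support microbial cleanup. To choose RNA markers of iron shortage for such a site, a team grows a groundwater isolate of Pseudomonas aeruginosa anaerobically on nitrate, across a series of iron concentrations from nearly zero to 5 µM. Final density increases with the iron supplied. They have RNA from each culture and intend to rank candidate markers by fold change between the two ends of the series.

Begin with what sets a transcript's level. As a rough model, let its fold change be F = D × C, where D is the gain from lifting iron repression and C is the cell's relative capacity to respond.

Lowering iron should raise D. However, nitrate respiration depends on iron-rich enzymes, so C may collapse at the same time, leaving F near one. This explanation is unproven, but it fits the way omission nearly stops growth while PrrF and pvdS hardly move. Low yield and low cellular iron therefore cannot tell us that F is large.

It follows that we must raise D while preserving C. Calprotectin binds Fe(II) but apparently leaves some within reach, permitting growth and strong induction of both markers. Add it at 0, 10, and 20 µM to replete medium with 5 µM Fe(II) and 1 mM calcium, and sample near eight hours. Experience elsewhere is inconsistent, so confirm that PrrF and viable counts both increase, then rank markers at the lowest such dose. Watch znuA and mntH2 for effects of other bound metals.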